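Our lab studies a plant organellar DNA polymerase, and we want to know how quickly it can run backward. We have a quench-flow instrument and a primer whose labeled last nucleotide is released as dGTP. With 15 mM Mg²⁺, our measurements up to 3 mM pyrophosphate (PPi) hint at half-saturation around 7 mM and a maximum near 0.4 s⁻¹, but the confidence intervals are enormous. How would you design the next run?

Aim for 14 mM PPi, twice your estimated Kd,app, and let it meet magnesium only in the mixer. Mg-PPi stays dissolved only to roughly 5 mM, so premixing would lose substrate, but fresh mixtures take about 30 seconds to precipitate.

Load enzyme, DNA and PPi in one syringe, having established that PPi cannot bind without metal. Load Mg²⁺ and unlabeled dGTP, 20 µM final, in the other to suppress reincorporation of label and continued shortening.

From k = kmax[PPi]/(Kd,app + [PPi]), your top rate should be about 0.27 s⁻¹, so 13 seconds covers five half-lives. Make sure a blank stays clear that long.

Fit that equation to the unadjusted rates. Calculated catalytic metal occupancy may predict a collapse, yet slower chemistry hardly shows when another step limits the rate. This behavior rests on one phage enzyme, so look for single exponentials and a continuous hyperbola. If curves stall late, suspect precipitation. If early rates decline at high PPi, test additional Mg²⁺.

Your constants will be apparent. Intrinsic values require a global fit of both directions that includes translocation.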